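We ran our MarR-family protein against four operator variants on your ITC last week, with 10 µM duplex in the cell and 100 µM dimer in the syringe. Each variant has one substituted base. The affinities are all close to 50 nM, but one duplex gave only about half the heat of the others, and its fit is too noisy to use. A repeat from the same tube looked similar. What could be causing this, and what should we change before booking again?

I'd first suspect that duplex stock, either a wrong concentration or incomplete annealing from unequal strand amounts. Both leave less bindable DNA in the cell, and a repeat from the same tube would reproduce the problem. The other real possibility is that the substitution changes the binding enthalpy, which can happen with little change in affinity. Buffer mismatch, often from salt carried in with the oligos, could add the noise.

Overlay your existing runs first. If the early injections are normal in size but the transition comes at about half the usual molar ratio, you have too little competent duplex. If the transition is in the usual place but the early heats are halved, the enthalpy is probably different. Large heats persisting after saturation point to mismatch. Treat that variant's affinity as unknown until it fits properly.

Before booking, remeasure its A260 and run it on a 15 to 20% native polyacrylamide gel beside a good duplex and both single strands. Palindromic MarR operators readily form hairpins, so look for a faster band. Remake it from individually quantified strands mixed 1:1 at 100 µM or more, which favors duplex, in buffer with 100 to 150 mM salt. Heat to 95 °C for five minutes and cool over a few hours. If it still looks wrong, check the supplier's mass spectra and reorder. Dialyze the DNA and protein in the same beaker, measure concentrations afterward, and keep the dialysate for dilutions.

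Next session, run the fresh duplex, one previously good variant to check protein activity, and a protein-into-buffer blank. Your 10 and 100 µM concentrations suit a 50 nM affinity. If clean duplex gives normal stoichiometry but still little heat, double both concentrations or use fewer, larger injections. You can also shift the temperature by 10 °C, usually warmer for exothermic binding and cooler for endothermic, running the comparison duplex at that temperature too.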